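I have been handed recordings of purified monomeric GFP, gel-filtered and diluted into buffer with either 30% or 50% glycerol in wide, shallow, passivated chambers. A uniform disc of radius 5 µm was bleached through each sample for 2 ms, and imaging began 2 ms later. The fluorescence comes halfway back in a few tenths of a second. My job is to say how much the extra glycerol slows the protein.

Slow molecules linger in a bleaching beam, so even a few percent of them can shape a recovery and lower a one-component diffusion coefficient, D. That would concern me in nuclei, where labs disagree about whether free GFP has a slow pool. There I would simulate the bleach timing, fit one component, and add a second only to remove a reproducible mismatch.

These samples, though, contain a purified monomer in a uniform liquid, with aggregates removed and the walls blocked. Nothing is there to hold part of the protein back. The bleach and delay together take only a percent or two of the half-time, so little diffusion happens before imaging.

The ordinary analysis will do. I will subtract background, correct for imaging losses, normalise to the pre-bleach signal and fit the standard one-component curve for a uniform disc. That gives D = 0.224w²/t½, where w is the radius and t½ is the half-time. After my usual look at the residuals, I will report the ratio of the two coefficients, with a confidence interval from independent preparations.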